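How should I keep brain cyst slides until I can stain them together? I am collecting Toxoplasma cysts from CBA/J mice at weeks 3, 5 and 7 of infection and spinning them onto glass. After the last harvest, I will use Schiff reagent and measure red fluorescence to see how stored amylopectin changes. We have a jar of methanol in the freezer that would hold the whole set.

**Best answer:** Amylopectin granules are insoluble in water, so they do not need the alcohol that protects soluble glycogen from leaching. Fix each harvest for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep the slides in PBS at 4 °C. Fixing and storing in −20 °C methanol weakens periodic acid–Schiff fluorescence. Your trend should survive, but the cysts would seem to hold less amylopectin. Evidence for this dimming is qualitative, and shelf life in PBS is unknown, so compare briefly stored and month-old slides from one preparation.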